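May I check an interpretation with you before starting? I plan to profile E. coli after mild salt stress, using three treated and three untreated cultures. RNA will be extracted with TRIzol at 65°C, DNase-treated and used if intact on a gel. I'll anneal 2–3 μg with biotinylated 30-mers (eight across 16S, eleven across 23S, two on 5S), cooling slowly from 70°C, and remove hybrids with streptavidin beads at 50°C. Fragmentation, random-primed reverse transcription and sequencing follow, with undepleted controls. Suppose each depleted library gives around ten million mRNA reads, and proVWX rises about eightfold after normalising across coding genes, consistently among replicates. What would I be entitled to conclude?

I'm looking for a step that would treat proVWX differently in stressed and unstressed samples. Hot TRIzol stops RNases quickly, and its separation and washes remove medium salt, so the treatment shouldn't carry through to alter hybridisation. Heating to 70°C could nick RNA if divalent metals remain from the DNase step, and that would happen after the gel check. However, ordinary cleanup or EDTA prevents it, and modest nicking would mainly leave more rRNA behind. Ten million mRNA reads suggests depletion worked adequately.

Could the probes or beads also remove mRNA? Partial matches might form during slow cooling, and beads bind a little RNA nonspecifically, but capture at 50°C disfavours short hybrids. Any fixed loss of a transcript also cancels between conditions. To fake this result, recovery would have to differ eightfold with treatment, which is implausible and would show against the undepleted controls.

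I'd conclude that mild salt stress raises proVWX transcript abundance about eightfold relative to the general coding transcriptome at the time sampled. That fits the known osmotic induction of this glycine betaine uptake system. The measurement doesn't by itself give copies per cell, separate synthesis from stability, or show increased transport, but the induction is a sound conclusion.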